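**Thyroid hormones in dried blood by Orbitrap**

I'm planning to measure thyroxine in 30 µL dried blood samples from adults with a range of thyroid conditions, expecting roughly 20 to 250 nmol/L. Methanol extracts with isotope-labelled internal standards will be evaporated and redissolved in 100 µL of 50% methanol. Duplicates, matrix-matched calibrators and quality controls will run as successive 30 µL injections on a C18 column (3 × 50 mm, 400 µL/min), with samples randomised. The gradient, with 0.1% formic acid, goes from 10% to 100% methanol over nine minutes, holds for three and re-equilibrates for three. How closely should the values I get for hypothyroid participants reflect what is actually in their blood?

Starting in the blood, nearly all the thyroxine is bound to plasma proteins. It survives drying well if kept dry and away from light, and methanol denatures those proteins and releases it. Some will stay in the dried matrix, which an internal standard added in the solvent cannot fully track. However, calibrators dried and extracted in the same way should lose a similar fraction, leaving little bias, provided their assigned values account for endogenous thyroxine. Once the hormone is in solution, the labelled standard follows it through evaporation, adsorption to tubes, redissolution and ionisation.

At 20 nmol/L, your sample contains about 0.6 pmol, so each injection carries up to 0.18 pmol, or 140 pg. That should be measurable even with moderate losses. Injecting 30 µL of 50% methanol into a 10% starting mobile phase could broaden a weakly retained compound, but thyroxine is hydrophobic enough to be retained on C18 and elute well into the gradient.

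The last place it could be left behind is the injector or column, where it could add to the next sample. Your worst case is 250 nmol/L followed by 20 nmol/L. Inflating the low result by 10% would take 2 nmol/L, or 0.8% carryover. With an ordinary needle wash and three minutes in pure methanol, which is roughly five column volumes, I would expect something around 0.1% or less. That would add about 0.25 nmol/L, or just over 1%, and most sample pairs will differ far less. A blank after the top calibrator will confirm this.

Your hypothyroid values should therefore reflect their blood closely, roughly within 10–15%, or up to 20% at the quantification limit, with no meaningful upward bias. Report them as total thyroxine in whole blood, which is lower than in serum because red cells contain little of it.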